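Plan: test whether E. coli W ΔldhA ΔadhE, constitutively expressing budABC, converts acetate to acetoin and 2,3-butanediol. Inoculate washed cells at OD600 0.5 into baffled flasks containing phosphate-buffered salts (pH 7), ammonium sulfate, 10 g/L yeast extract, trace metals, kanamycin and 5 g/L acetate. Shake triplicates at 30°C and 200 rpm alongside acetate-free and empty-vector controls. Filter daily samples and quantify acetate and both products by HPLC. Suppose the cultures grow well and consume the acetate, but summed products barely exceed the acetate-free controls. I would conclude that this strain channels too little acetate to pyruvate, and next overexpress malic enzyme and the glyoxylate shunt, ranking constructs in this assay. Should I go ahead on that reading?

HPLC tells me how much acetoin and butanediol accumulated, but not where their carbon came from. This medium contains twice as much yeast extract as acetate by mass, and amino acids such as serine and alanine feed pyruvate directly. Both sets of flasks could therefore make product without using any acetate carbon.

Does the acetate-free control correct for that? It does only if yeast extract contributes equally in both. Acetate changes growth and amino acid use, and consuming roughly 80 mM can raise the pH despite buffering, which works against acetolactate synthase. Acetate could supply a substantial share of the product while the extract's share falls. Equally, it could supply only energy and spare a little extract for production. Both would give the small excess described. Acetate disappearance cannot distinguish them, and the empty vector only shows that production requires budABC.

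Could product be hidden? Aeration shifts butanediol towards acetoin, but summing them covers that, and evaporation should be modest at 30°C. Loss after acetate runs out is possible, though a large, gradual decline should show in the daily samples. But would even a capable strain convert acetate in this medium? Net pyruvate synthesis from acetate requires the glyoxylate shunt, followed by malic enzyme or PEP carboxykinase. Cells living on acetate must run that route to grow. Cells given 10 g/L yeast extract already have their building blocks, so they may leave it largely idle and simply respire the acetate. That would give good growth, acetate consumption and almost no extra product. Neither subtraction nor labelling would help, since both can only measure the conversion that the medium allows. I could end up engineering around a limit that the medium imposed.

I would not start the constructs yet. I would first repeat the test in well-buffered defined medium, which also limits the pH rise, keeping the acetate-free controls. Because 5 g/L acetate alone may stall growth, I would replace the extract with vitamins and a little of one amino acid, such as about 0.9 g/L aspartate. The background will then be much less able to conceal conversion. Only if net product per acetate consumed stays low would I target pyruvate supply, ranking constructs in that medium.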